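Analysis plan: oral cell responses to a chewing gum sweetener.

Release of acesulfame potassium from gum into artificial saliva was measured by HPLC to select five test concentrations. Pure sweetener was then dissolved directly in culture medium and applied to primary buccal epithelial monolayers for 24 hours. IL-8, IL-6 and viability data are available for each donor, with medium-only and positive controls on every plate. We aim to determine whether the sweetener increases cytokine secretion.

Medium-only wells will serve as the reference. A different reference would be required if artificial saliva had reached the cultures, because even protein-free saliva can strongly increase epithelial IL-8 at normal viability. Such designs need a blank titration and equal saliva in all dosed wells. In this work, saliva was confined to the release measurement. The cells received only sweetener and medium, so medium is the true vehicle control and the standard analysis applies.

For each cytokine, we will use readings within the calibration range, correct for dilution and average technical replicates. Fold change will be the treated concentration divided by the medium-only concentration for the same donor and plate. We will test for a dose trend on log-transformed concentrations, with donor as a blocking factor, and adjust for testing two cytokines.

Plates will be accepted if the positive control responds clearly. We will present absolute concentrations, fold changes with confidence intervals, and viability at each dose, flagging any cytotoxic doses. No additional vehicle experiment or correction is planned.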